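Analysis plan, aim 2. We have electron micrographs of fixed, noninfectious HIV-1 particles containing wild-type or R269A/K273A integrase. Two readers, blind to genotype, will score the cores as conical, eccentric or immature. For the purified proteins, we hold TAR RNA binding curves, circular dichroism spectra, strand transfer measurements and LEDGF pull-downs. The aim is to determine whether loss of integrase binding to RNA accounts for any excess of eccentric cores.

Reporting that excess as RNA-dependent would overlook INI1/SMARCB1, a host protein that needs the same C-terminal residues. Folding, catalysis and LEDGF controls cannot detect its loss.

We will therefore measure C-terminal domain binding to INI1 residues 183–304 and TAR in parallel, below saturation, at about 100 mM NaCl. For each partner, retained binding is (mutant − background)/(wild type − background). We will call the mutant RNA-selective only if RNA binding falls while INI1 binding stays near wild type. We expect similar losses, in which case abnormal cores will implicate only the shared surface.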